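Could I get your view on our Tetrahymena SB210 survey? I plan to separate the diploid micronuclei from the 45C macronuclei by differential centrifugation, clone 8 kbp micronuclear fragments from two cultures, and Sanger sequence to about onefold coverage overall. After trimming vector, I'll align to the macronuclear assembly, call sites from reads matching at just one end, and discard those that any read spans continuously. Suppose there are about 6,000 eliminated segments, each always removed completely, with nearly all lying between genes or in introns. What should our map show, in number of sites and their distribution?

The readout responds to a break in alignment, where a read passes from retained DNA into sequence absent from the macronuclear assembly. Each eliminated segment offers two such junctions. At onefold micronuclear coverage, the chance of sampling at least one is 1 − exp(−2), or 86%. Requiring enough sequence on both sides of the junction lowers this to roughly 75–80%.

Macronuclear carryover could hide sites, because its reads both dilute the junction reads and trigger the spanning filter. A macronucleus holds roughly ten times the DNA of a micronucleus, so 1% contamination by number supplies about a tenth of the library. However, shallow sequencing limits the damage, since most true sites would never meet a contaminating read. That level would veto roughly 10–15% of sites and leave around 4,000. Halving the yield would take about a third of the library, or one macronucleus per twenty micronuclei, which should be obvious in a DAPI-stained sample. The losses would also be largely indifferent to gene position.

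Other things can give the same signal. If no segments were eliminated, chimeric clones, poor read ends and assembly errors would still produce scattered calls, including in exons, and chromosome breakage sites would add a few hundred at most, near macronuclear chromosome ends. Quality trimming and the spanning filter reduce this background, which would not mimic a strong avoidance of coding sequence.

With a reasonably clean preparation, the map should therefore show a few thousand sites, roughly 3,500–4,500, and somewhat fewer if AT-rich junctions clone or map poorly. They should be spread across the assembly, overwhelmingly between genes or in introns, with very few in coding exons. Many will rest on a single read, and the shortfall from 6,000 will reflect sampling plus some carryover. The fraction of well-supported sites that also have a spanning read provides a check on that carryover.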